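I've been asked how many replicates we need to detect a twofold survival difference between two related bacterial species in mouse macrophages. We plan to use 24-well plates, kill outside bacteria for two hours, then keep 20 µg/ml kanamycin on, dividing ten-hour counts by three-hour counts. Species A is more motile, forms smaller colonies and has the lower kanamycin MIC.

Unequal uptake is the obvious worry, but dividing by each species' own baseline deals with that.

I'm less comfortable that something meant to act only outside the cells stays on them for seven hours. Cells keep drinking their medium, so an agent that crosses membranes poorly probably gets in eventually, and whatever is most susceptible suffers most. Here that is A, which could look worse at surviving macrophages when it is only worse at surviving kanamycin. More replicates would just make that error more significant.

Even 20 µg/ml, a dose that may barely kill in medium, can lower intracellular counts enough to create a whole species difference. So I'll take my variance estimate from a pilot without it, run on three separate days. After the kill, I'll wash three times with 1 ml of warm drug-free medium, lyse the baseline wells, and give the rest 500 µl without any antibiotics. I'll plate supernatants after washing, midway and before the final lysis. If their counts per well stay small beside the lysates', I'll calculate the replicate number from the spread of those log survival ratios.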